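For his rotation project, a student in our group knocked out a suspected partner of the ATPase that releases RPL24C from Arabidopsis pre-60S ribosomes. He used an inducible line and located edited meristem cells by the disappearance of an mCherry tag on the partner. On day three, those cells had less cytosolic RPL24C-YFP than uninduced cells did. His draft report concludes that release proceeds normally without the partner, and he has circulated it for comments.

Replace the reporter with YFP-NOG1-1 before drawing any conclusion. A block is best seen with a protein that healthy cells keep almost entirely out of the cytosol. NOG1-1 meets that requirement, and the yeast pathway suggests that its departure from particles must wait for RPL24C removal.

The draft assumes that trapped RPL24C must brighten the cytosol. In these roots it is bright there from the outset, and failed release lowers the overall signal even as more of the protein sits on 60S particles. Nobody yet knows why the total falls. The partner could still be essential.

The mCherry selection and the timing should stay. Once he has seen that uninduced YFP-NOG1-1 is nucleolar, he should test whether mCherry-negative cells gain background-subtracted mean cytosolic YFP under matched acquisition settings. The assay has had little validation, so several control roots should define the normal range.

A gain could also reflect a different maturation defect. The revised report should therefore include proteomics of cytosolic 60S gradient fractions, scaled to total signal, testing for excess RPL24C alongside NOG1-1 and BUD20.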